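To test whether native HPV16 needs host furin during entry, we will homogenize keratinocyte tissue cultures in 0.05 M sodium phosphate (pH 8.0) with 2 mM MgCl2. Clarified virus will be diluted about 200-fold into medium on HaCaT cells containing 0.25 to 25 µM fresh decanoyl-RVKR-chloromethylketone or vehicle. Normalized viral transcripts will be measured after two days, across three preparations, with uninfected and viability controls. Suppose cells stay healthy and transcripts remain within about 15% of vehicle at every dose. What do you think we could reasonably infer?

My first question is whether the inhibitor had a fair chance to work. Could the buffer or lysate disable it? A 200-fold dilution leaves 0.25 mM phosphate and 10 µM added magnesium, below what the medium already contains, so pH and furin's calcium supply will barely change. The lysate is only 0.5% of the volume and would have to consume nearly all of a 25 µM dose. I find that very unlikely.

Next I wonder about timing, since chloromethylketones decay in medium over hours and HPV enters slowly. But inhibition is irreversible, and the top dose is generous. Even if newly made furin eventually allowed entry, I would expect the delay to lower two-day transcripts in a dose-dependent way. A flat response over a hundredfold range argues against that. Blocking furin-dependent HPV16 pseudovirus in parallel would confirm that the compound was active.

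Then I think about where the virus has been. It matured in tissue containing furin and related convertases, so its L2 could already be cleaved at harvest. That is quite plausible, and it would give exactly this result. It limits how broadly I can phrase the conclusion, though it still means the target cell need not supply the cleavage.

I would infer that these tissue-derived HPV16 preparations need little or no furin or related convertase activity while entering HaCaT cells. I would not infer that the virus never needs furin or L2 cleavage. To distinguish prior cleavage from true independence, I would blot virion L2 and test virus produced in inhibitor-treated tissue.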